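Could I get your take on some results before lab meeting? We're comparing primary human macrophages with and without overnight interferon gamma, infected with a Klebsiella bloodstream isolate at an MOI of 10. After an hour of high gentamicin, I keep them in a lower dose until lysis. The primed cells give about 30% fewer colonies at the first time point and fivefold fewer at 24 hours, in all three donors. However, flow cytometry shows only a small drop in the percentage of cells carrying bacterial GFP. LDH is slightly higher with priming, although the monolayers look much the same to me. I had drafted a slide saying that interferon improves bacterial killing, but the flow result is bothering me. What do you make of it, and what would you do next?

Better killing is plausible, and the flow result doesn't contradict it. GFP can persist in dead bacteria, and a cell counts as positive whether it holds one bacterium or twenty. The LDH bothers me more, because leaky macrophages let gentamicin in and bacteria out, and losing a few heavily infected cells could cut the counts without visibly changing the monolayer.

I'd title the slide "Interferon gamma priming reduces recovery of viable intracellular Klebsiella" and show each donor's 24 hour count relative to the first time point. Allowing for the initial 30% gap, which could reflect lower uptake or early killing, leaves about a 3.5-fold effect.

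Then I would do the following, in order:

1. Reanalyse the flow data you have. Compare GFP intensity within positive cells, and cell yields and viability if you recorded them. Dimmer primed cells would support a lower burden per cell, but remember that dead and detached cells are easily lost from this analysis.
2. Test host cell death directly, as this is the most decisive next experiment. At about 2, 6 and 24 hours, image unwashed wells with Hoechst and a membrane-impermeant dye, scoring total cells and death among infected cells. Include uninfected wells with and without priming, and a full-lysis LDH control for each condition. Fewer colonies before any excess death would support real antibacterial activity.
3. Check the gentamicin contribution, since priming could also change how much drug reaches the bacteria. Compare your usual maintenance dose with the lowest one that prevents extracellular growth. A shrinking gap would implicate the antibiotic. If death is substantial, repeat at an MOI of 1 to 3. If infected cells die more with priming, they might also be releasing live bacteria into the drug, which would look like killing. To check, wash spare wells into antibiotic-free medium for up to two hours and compare the share of colonies in supernatant and lysate. Shorten that window if timed plating shows growth in cell-free supernatant.
4. Separate killing from growth restriction. If primed counts fall below their starting value with intact host cells, killing is a fair claim. If they hold steady while unprimed counts rise, say that interferon restricts net growth. You can check that trend in your existing counts before the meeting.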